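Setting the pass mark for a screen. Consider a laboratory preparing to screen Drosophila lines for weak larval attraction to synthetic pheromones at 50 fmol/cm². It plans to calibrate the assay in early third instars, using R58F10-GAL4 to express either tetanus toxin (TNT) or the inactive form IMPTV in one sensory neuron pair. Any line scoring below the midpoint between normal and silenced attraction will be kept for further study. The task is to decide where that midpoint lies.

A midpoint is only as good as its two ends. At this dose, larvae expressing IMPTV under R58F10-GAL4 show intermediate attraction, weaker than that of non-expressing animals and stronger than that of TNT animals. A cutoff halfway between IMPTV and TNT is therefore too low, and some lines with real defects would be discarded as healthy.

The upper end must come from larvae expressing neither toxin, such as those carrying UAS-TNT and the driver's empty landing site. Assay them together with both toxin groups, at the screening dose and in matched backgrounds. Let B, I and T be the non-expressing, IMPTV and TNT means, and estimate their differences with confidence intervals. The full range is B − T. Using I as the upper end would lower the cutoff by (B − I)/2.

The IMPTV group remains useful because it shows that the further drop to T requires active toxin. Other drivers in the screen may have a similar shortfall, so include both controls when following them up. For the screen itself, set the cutoff at (B + T)/2.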